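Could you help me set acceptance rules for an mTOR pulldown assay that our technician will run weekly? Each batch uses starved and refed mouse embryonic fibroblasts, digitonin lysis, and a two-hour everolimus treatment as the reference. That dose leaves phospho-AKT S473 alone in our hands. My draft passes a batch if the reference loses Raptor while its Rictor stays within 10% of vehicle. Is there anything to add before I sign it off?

Remove the Rictor rule, since it could reject good batches. Everolimus can cut recovery of both partners within two hours despite steady phospho-AKT. Continued signaling does not guarantee that a complex will withstand lysis and washing.

Judge technical quality by consistent mTOR capture and a clean IgG control, and confirm drug action with phospho-S6. Track Raptor and Rictor as outcomes, each calculated as (partner/mTOR with drug) divided by (partner/mTOR with vehicle). Expect both below one. The size may depend on your cells and buffer, so set provisional ranges from at least four matched pilot runs.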